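Where does the error go when part of a model is wrong but cannot move?

Geneticists often describe a continuous culture as though its generations were separate. For a strongly beneficial variant, the model follows the spread closely, yet overestimates severalfold how often the variant arises, because that rate absorbs the timing errors.

Psychologists map the places in a picture towards which remembered dots drift. If they preset the number of places, neighbouring regions can merge, and the fitted positions land in the wrong spots. In both fields, whatever remains adjustable pays for the assumption.

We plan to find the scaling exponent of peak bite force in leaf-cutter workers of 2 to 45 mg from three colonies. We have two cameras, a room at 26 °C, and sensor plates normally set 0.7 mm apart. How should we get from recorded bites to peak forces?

This conversion also invites an untested constant, the best opening angle, leaving the exponent to take up its error. Small ants open wider, so one shared curve tends to boost them most and flatten the slope.

Yet the optimum probably moves, from about 65° in small workers to 50° in large ones, on evidence from one species. Small ants may therefore need less correction, and the slope may need steepening.

1. Vary plate spacing within each size class, using at least eight ants.
2. Standardise forces for direction and leverage.
3. Fit each class's optimum using its own anatomy, and regress optimum on mass.
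4. Divide each force by the fraction of peak predicted for that size and angle, then refit the exponent.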